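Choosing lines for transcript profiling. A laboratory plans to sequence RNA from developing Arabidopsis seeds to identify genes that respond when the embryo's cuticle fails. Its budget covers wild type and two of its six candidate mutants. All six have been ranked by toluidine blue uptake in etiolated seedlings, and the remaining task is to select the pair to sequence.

Picking the bluest seedlings is customary, but their leakage may begin after germination, leaving you sequencing seeds with working barriers. Select on embryo staining instead. Dissect numerous intact embryos per line at full expansion, before desiccation. Earlier sampling can mistake delay for defect, since wild type remains freely stained until about mid torpedo and seals gradually thereafter. Apply 0.05% (w/v) toluidine blue in 0.4% (v/v) Tween 20 for one minute and wash five times. Provided wild type largely excludes the dye, sequence lines whose stage-matched embryos clearly take it up.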